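How can a phosphorylation ratio double when no more protein is phosphorylated? The inhibitor CHIR99021 offers a way. Besides blocking the kinase GSK3β, it can reduce the amount present, for reasons nobody knows. Should the total halve on your blot while the phosphorylated band holds, you get exactly that doubling. Treatments can alter the very things we measure them against, which brings me to your proposal.

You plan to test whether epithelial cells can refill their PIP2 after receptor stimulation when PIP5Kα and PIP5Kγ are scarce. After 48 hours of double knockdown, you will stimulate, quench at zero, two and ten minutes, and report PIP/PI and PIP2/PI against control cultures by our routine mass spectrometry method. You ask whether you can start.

Your reference has two days to respond to treatment, and any decline in it will lift every point on your curves. PI stands where total GSK3β stood, although it isn't your direct target. This knockdown can lower it while leaving cells viable. That is known from only one line, but if yours does likewise, a smaller PIP2 pool could look fully stocked and PIP could seem to build up. You would be tempted to write about compensation.

Before starting, please seed both groups identically, count the cells at harvest, and compare PI against its internal standard alone. Proceed if the interval rules out a shift large enough to change your conclusion. Otherwise you need an independent denominator, and although a loading control rescues the blot, it may be too noisy here. In that event, call the abundance undetermined and substitute a 30-minute pan-PIP5K inhibitor pretreatment at several doses, rechecking PI across your time course.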